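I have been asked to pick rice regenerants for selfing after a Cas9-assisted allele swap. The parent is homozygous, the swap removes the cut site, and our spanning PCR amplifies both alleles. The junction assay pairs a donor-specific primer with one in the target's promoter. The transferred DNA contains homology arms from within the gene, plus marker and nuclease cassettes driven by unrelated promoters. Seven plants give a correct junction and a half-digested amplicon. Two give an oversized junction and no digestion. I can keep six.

The usual choice is the half-digested plants with correct junctions, and its weakness is that some donors can build that junction without touching the target. If the transferred DNA carries the target's promoter anywhere, it can recombine with itself or another copy and then integrate at random. With such a construct I would favor fully resistant plants, even with long junctions, because losing both sites probably signals strong, early cutting.

Our construct has no copy of that promoter. The arms come from within the gene, and both cassettes use unrelated promoters. Rearranging this donor cannot supply the outer primer's binding site, so a correct junction is evidence of recombination with the target's own sequence. I will make the usual choice.

My plan is as follows.

1. I will record the primer positions against the full construct map and confirm that the parental control digested completely.
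2. I will calculate cut signal over total signal and keep six of the seven plants near 50%, choosing healthy ones with clean junction bands.
3. I will self them and genotype about twelve offspring each. For a nonchimeric heterozygote, the chance of at least one replacement homozygote is 1 − 0.75^n, which is 97% at twelve. If a parent looks chimeric, I will sow more.
4. I will run a PCR specific to the original allele and look for seedlings that lack it but retain the junction. Sequencing their spanning product should show only the donor-derived allele.
5. I will examine both ends by long-range PCR and DNA blotting, since one correct junction does not establish the other.

These routine checks still matter because a replacement can miss the germline, and a donor can copy flanking sequence from the target before landing elsewhere. In the latter case, I would expect the junction to segregate independently. Neither possibility changes which six I pot up today.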